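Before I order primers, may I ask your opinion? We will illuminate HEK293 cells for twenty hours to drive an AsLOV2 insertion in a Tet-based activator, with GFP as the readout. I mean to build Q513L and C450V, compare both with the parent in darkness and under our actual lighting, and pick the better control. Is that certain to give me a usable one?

A quick verdict could pass an inactive protein just because its output is flat. Your comparison is right, but both candidates could fail. In the Gal4-VP64 insertion switch in HEK293T-derived cells, Q513L ignores overnight light while C450V responds. Outcomes differ across labs, so your own activator must decide.

Require a dark/light ratio near one and absolute GFP matching the parent's dark value. If that value is off, confirm mutant expression as well. Use a candidate that satisfies these requirements, and if none does, call neither locked.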